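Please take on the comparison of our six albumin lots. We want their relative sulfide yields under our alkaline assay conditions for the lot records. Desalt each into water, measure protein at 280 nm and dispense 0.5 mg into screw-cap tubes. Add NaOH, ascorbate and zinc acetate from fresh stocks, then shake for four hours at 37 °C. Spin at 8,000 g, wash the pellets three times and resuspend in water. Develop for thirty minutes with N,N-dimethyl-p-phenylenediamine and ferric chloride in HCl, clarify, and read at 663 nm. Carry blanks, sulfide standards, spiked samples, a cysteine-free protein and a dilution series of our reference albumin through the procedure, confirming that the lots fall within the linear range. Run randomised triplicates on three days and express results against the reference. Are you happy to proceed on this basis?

The sodium hydroxide deserves the first look, because it does more than release sulfide already present. Albumin has seventeen disulfides, and four hours in warm alkali can break some by elimination, generating sulfide from the protein itself. Neither the blanks nor the cysteine-free protein would expose that contribution. It would undermine a claim about native persulfide content, but you are recording relative yield under these conditions, so sulfide made during incubation belongs in the result.

Ascorbate protects sulfide from oxidation, but it could also consume ferric chloride and reduce methylene blue to its colourless form. Leftover alkali could similarly weaken the developing acid. Both are soluble, however, and three washes should leave very little of either. Zinc forms hydroxide and soluble zincate in alkali, yet zinc sulfide is so insoluble that capture should remain effective. Losses of fine precipitate during washing, or of hydrogen sulfide on acidification, should also affect your processed standards, while the spikes would reveal recovery differences between lots.

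Albumin carried into the pellet could precipitate in acid, scattering light or taking some dye with it. Clarification deals with the scattering, and the spikes and reference dilution series test for dye loss. Lots may also contain stabilisers such as acetyltryptophan, which absorbs at 280 nm and would cause you to dispense too little protein. You desalt before measuring, though, so this reversibly bound additive should be largely removed. Desalting also removes free sulfide, which is appropriate when the yield is expressed per amount of protein. Residual bound metals could trap some sulfide, but traces should have little effect on this comparison.

I am happy to proceed as planned, and fairly confident that the risk of a misleading comparison is low. The plausible interferences are removed by the workup, tested by your controls or part of the quantity you want. I will record the results as sulfide yields relative to the reference albumin under your alkaline assay conditions.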